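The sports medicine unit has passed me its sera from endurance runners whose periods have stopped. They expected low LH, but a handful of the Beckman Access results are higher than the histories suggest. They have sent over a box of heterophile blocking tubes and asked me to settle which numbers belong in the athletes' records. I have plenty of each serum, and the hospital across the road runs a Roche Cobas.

My instinct is to treat, rerun, and keep the second number. On the Access, that could make things much worse, because the tubes themselves can raise LH. I should expect little movement in most sera and leaps of about 2- to 40-fold in a fair minority, with Roche staying steady. A runner with suppressed LH could end up looking normal or high.

I'll start with the insert, looking for anti-mouse components. The goat anti-mouse complexes on these particles probably interact with the blocker's mouse antibodies, though that is unproven. So the puzzling sera go across the road untreated before I do anything else.

To assess the tubes, I need four results per serum: treated and untreated on each analyzer. I'll add several interference-free controls, since a lone control could easily be one that doesn't react.

Next I'll plot treated/untreated ratios on a log scale and record the median, the range, and the fractions that doubled or halved. I'll run a Wilcoxon signed-rank test, but a nonsignificant answer won't rule out a few huge errors.

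Replicates will give me the coefficient of variation (CV), and I'll flag changes beyond 2.8 × CV. If the CV is 5%, that means 14%. The untreated pairs will give me the ordinary gap between platforms. Beckman may run about a fifth lower, but I need our own figure.

Then comes the decision that matters most. If a flagged serum rises only on the Access, I'll regard that as a probable tube artifact and keep it out of the record. If it falls into line with Roche, allowing for the usual gap, real interference is likely.

Untreated results that disagree still need explaining, even if blocking raised them or did nothing. I'll ask Beckman about blockers for interference against goat antibodies or the alkaline phosphatase label.

Adult evidence is sparse and tube products may differ, so I'll let my own pairs show how often this happens here.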